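A quick look at flies carrying a classic Draper receptor deletion suggests that another receptor shares its job, since their neurons are pruned almost normally. But the deletion leaves some protein, probably enough to do the work, and a true null consistently disrupts pruning. Incomplete removal can make something necessary look optional.

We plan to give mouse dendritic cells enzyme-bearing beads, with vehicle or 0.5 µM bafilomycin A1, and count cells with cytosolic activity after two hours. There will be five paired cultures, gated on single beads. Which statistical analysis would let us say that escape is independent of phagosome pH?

Any analysis would inherit the assumption that reduced means removed.

- The deletion corresponds to bafilomycin.
- Leftover receptor corresponds to residual acidity.
- Continued pruning corresponds to continued escape.
- The true null corresponds to verified neutralisation.

Even an equivalence test could thus endorse a false independence. This dose can spare mild acidification and permit escape that ammonium chloride abolishes, though laboratories' findings vary and yours needs checking.

Add calibrated pHrodo measurements throughout the chase, plus an arm with just enough ammonium chloride to prevent acidification. Unlike a clean null, the base has side effects on trafficking, so inhibition by it is only suggestive. Test both treatments for equivalence to vehicle. With bafilomycin alone, claim no more than "strong acidification is not required".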